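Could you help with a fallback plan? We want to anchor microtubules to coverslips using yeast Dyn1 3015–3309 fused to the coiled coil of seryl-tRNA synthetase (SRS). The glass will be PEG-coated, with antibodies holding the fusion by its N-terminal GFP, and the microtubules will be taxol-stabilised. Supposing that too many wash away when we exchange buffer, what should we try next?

Most people would blame protein unfolding on glass, but your PEG layer and antibody tether already guard against that. I would look at the joint, where one pair of helices continues into another. Such a joint fixes how the helices line up, and a domain that responds to their alignment takes on whichever state the cloning happened to select.

Dynein's stalk controls its grip in just this way, and your boundaries are known to give the behaviour of the weak 89:82 register. Poor anchoring could therefore persuade you to abandon dynein when you have only tried its loose form. Just four residues separate this from the 85:82 register of 3019–3309.

Try a graft next. Take only the globular domain, Dyn1 3097–3220, and join it directly between 23 residues of SRS's outgoing helix and 29 of its return helix, without flexible linkers. Check by pelleting that its microtubule Kd is near 1 µM, roughly ninefold tighter than your present design. Affinity doesn't establish resistance to pulling, so test it under your flow too. Alongside it, try 3019–3309 with K3077C and A3250C joined by a disulfide, which holds to about 2–3 pN. That version needs its cross-link for full strength, so leave reducing agents out of every wash.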